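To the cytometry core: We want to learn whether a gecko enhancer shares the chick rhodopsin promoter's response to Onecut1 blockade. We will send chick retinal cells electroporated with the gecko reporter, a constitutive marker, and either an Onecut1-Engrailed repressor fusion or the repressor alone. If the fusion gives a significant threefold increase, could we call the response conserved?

Your argument treats a shared reaction to one treatment as evidence of shared regulation. When a treatment raises readouts widely, however, even unconnected ones will move together.

This fusion can increase unrelated enhancers two- to fourfold over the repressor alone, possibly by activating them nonspecifically or by increasing differentiation. Your gecko element could therefore triple without having any specific response, and you would report conservation on no real evidence. An enhancerless vector would not protect you, since it can remain nearly silent in both conditions.

Please also send samples carrying an unrelated enhancer, such as a bipolar-cell element, in the same backbone and with each effector. It must be countable at harvest and not specifically controlled by Onecut1. Prepare about four retinas per condition, on two independent occasions. We will divide the gecko fold change by the reference's, and you should claim specific induction only if that ratio clearly exceeds 1 both times.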